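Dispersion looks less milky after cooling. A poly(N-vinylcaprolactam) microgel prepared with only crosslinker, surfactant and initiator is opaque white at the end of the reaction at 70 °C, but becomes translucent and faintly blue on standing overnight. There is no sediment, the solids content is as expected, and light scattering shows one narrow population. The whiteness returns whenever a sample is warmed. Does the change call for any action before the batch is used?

No action is needed, as this is how a good poly(N-vinylcaprolactam) microgel behaves. At 70 °C the particles are well above their volume phase transition, at roughly 32 to 35 °C, so they are collapsed, dense and scatter light strongly. On cooling they swell with water, their refractive index approaches that of their surroundings, and the dispersion becomes translucent. The blue tint appears because small particles scatter short wavelengths most strongly.

The return of the whiteness on warming shows that the transition is reversible, while the expected solids content, lack of sediment and single narrow population give no reason to suspect loss or aggregation.

Carry on with the usual purification, if it has not already been done. Dialysis against deionised water for five to seven days, using a 12 to 14 kDa membrane and changing the water once or twice daily, is typical for removing residual monomer, salts and most of the surfactant. Centrifugation and redispersion are better if free polymer chains must also go. Measure the solids content again afterwards, since either method changes the concentration, and store the dispersion sealed at about 4 °C.

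When comparing batches, judge appearance and size at the same temperature and concentration. Diameters at 20 and 50 °C, each measured after ten minutes of equilibration, give a swelling ratio that makes a useful reference for later preparations.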